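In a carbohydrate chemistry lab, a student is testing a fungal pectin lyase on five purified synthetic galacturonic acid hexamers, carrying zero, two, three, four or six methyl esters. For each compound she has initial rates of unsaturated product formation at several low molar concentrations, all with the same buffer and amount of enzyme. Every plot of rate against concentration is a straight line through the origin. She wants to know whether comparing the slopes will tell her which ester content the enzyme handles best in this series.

Start from the rate law for each substrate, v = Vmax·S/(Km + S). When S is far below Km, this reduces to v = (Vmax/Km)·S. Each straight line therefore has slope Vmax/Km, and at equal enzyme concentration the ratio of two slopes is the ratio of catalytic efficiencies.

Next, consider what can change a slope. To a first approximation, the difference between two substrates is an ester contribution plus b·ΔL, where ΔL is their difference in length and b is the enzyme's sensitivity to it. With commercial pectins, ΔL can be large enough for the second term to dominate, so length has to be measured and separated out.

All five of these compounds are hexamers. Thus ΔL = 0, the second term vanishes whatever b may be, and the direct comparison is valid.

She should fit each line, plot its slope and uncertainty against ester count, and read off the best substrate. Without saturation, she should report only Vmax/Km. The ranking applies to these particular compounds, since it does not separate the number of esters from their positions.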